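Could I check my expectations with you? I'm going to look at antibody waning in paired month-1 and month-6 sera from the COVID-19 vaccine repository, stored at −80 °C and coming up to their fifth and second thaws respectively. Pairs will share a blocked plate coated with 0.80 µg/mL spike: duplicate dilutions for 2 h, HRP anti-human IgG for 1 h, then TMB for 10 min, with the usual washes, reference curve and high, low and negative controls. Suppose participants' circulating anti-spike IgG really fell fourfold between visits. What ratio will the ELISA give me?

The unequal thaw history is the first thing I'd weigh, because it lines up with visit. The month-1 sera will have had three extra cycles, so any damage would lower the early value and understate waning. However, IgG is robust in protein-rich serum stored at −80 °C, and a handful of thaws usually changes binding by less than ordinary assay variation. Even a pessimistic 3% loss per extra cycle would only turn fourfold into about 3.65-fold. Getting down to twofold would take about 20% per cycle, which is implausible with normal handling.

I'd also check whether the coating could run out of binding sites. Assuming 100 µL per well, you offer 80 ng of spike, or roughly 0.15 pmol of trimer, of which only part will adsorb. A serum with, say, 100 µg/mL of specific IgG supplies about 0.7 pmol at 1:1,00, or ten times more if it is an exceptionally strong responder, so low dilutions will saturate. At 1:10,000, the first serum supplies only about 0.007 pmol, leaving ample antigen. Your dilutions and reference curve deal with this, provided you use points on the responsive part of the curve. Binding needn't reach completion in two hours, since standards and samples share the same incubation and ten-minute development.

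Finally, affinity maturation could make month-6 antibody bind somewhat better per molecule. With two hours of incubation, bivalent binding to coated spike and no chaotropic wash, I'd expect that effect to be modest beside a fourfold change in concentration.

You should get a month-1 to month-6 ratio of about 4, meaning month 6 reads about 25% of month 1. Calculate it from interpolated, dilution-corrected concentrations, since raw optical densities needn't differ fourfold.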